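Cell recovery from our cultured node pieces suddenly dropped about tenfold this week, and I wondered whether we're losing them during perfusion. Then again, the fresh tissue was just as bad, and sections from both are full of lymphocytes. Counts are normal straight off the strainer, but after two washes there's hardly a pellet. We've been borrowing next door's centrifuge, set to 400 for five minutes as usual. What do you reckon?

I reckon the borrowed centrifuge is set to 400 rpm instead of 400 × g. That's only about 20 to 30 × g in a typical benchtop rotor, so you'd be pouring most lymphocytes away. Normal counts off the strainer and equally poor fresh samples clear the perfusion.

1. Check the display units, switch to RCF, and spin at 400 × g for five minutes.
2. To confirm, count the supernatant from a spin at the old setting, then respin it properly. The missing pellet should appear, and any saved washes can be rescued the same way.
3. If it really was in g, split a sample between this centrifuge and another. A fixed-angle rotor can smear cells up the wall, so use swinging buckets and aspirate gently.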